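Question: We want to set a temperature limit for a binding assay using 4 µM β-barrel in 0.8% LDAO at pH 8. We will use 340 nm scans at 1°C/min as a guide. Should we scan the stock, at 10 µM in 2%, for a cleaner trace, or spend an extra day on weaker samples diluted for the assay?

Best answer: Your first option lets a concentrate stand in for its dilution. Dilution preserves proportions, but it thins out protective ingredients along with harmful ones, and one loss may matter more.

With a barrel in LDAO, losing detergent tends to matter more, probably because spare micelles keep partly unfolded proteins separated. Expect the stock to aggregate later than the assay mixture, which would tempt you to set the limit too high.

Spend the extra day, since a shared ratio does not imply a shared midpoint. Scan a fixed-ratio series from 2% down through 0.8% LDAO, checking folding and oligomers first. Also vary protein about fivefold at 0.8%, because reducing protein alone can raise the midpoint while reducing both lowers it. Set your limit well below the onset of clouding in the actual assay mixture.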